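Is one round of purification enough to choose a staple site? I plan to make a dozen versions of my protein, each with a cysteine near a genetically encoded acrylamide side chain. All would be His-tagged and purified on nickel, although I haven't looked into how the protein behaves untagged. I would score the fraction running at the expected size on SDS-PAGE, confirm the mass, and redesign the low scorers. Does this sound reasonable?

Scoring nickel eluates is the standard shortcut, but it can confuse a poor preparation with a poor site. Chains whose staples are still open can react with each other. With myoglobin, the His tag and nickel route can increase oligomers, for reasons nobody has established. The evidence is modest, so regard it as something to check in your protein.

First find out whether the untagged parent purifies easily by ion exchange, at a pH suited to its isoelectric point and stability. If so, make the variants that way.

Otherwise, compare your nickel eluates with the parent on gels with and without reductant. Reducible upper bands are disulfides and call for different redox conditions. Nonreducible ones call for ion exchange, followed by tag removal if that doesn't help.

Your mass check also needs a change, because acrylamide staples weigh the same open or closed. Add iodoacetamide and look for a 57 Da gain per unreacted cysteine.

Move clean, fully stapled variants straight into assays, and purify the oligomer-rich ones a second way before redesigning them.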